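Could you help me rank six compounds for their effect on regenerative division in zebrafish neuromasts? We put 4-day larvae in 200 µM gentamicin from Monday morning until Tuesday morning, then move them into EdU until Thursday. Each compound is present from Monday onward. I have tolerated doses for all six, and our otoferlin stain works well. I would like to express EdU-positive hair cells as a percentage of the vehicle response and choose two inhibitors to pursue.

Your ranking needs a clear vehicle response, so move the EdU to Monday. Replacement begins as hair cells die, and by Tuesday many precursors are likely to be past S phase. With late EdU, even vehicle fish may look like undamaged ones, leaving your denominator near zero.

1. On Monday, combine 500 µM EdU with the gentamicin. For vehicle and each compound, include a matching EdU dish without gentamicin.
2. On Tuesday, fix a sample from each dish to count survivors, since a protective compound could masquerade as an inhibitor. Continue the others in compound or vehicle, without EdU or gentamicin.
3. On Thursday, fix, stain and average the double-positive cells per neuromast for each fish.
4. Subtract each undamaged mean from its damaged counterpart. Provided the vehicle difference is clearly positive, divide by it and multiply by 100.

The case for this timing comes from known kinetics and limited qualitative evidence. Check it in vehicle fish by labeling during exposure, afterward and throughout. For your top two compounds, compare one-day and two-day chases and stain for cleaved caspase-3, because killing new cells also lowers the score.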